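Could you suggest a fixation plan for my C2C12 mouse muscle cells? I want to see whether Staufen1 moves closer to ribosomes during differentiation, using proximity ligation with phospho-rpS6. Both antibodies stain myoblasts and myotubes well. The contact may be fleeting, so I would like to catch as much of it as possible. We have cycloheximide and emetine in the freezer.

People usually reach for the strongest block, but stalled ribosomes can lose their regulators. Emetine, or cycloheximide at 200 µg/ml for an hour, may reduce dots while inducing the initiation arrest marker phospho-eIF2α. Try 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix at once. This guidance comes from one HeLa protein, so check both differentiation stages against vehicle. Require similar background-subtracted dot counts and an unchanged ratio of phosphorylated to total eIF2α on blots. If either shifts, ease the treatment or skip it.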